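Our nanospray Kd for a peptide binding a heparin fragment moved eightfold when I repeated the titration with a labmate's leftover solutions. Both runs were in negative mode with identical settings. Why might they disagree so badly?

My best bet is that the two sets of solutions differ in salt. Peptide binding to heparin is largely electrostatic, so a twofold or threefold difference in ammonium acetate concentration can plausibly shift Kd eightfold. Sodium from the heparin stock or TFA from the peptide adds to the trouble by spreading signal over adducts and distorting the bound to free ratio. A pH difference also matters, particularly if the peptide contains histidine.

Next I'd suspect the concentrations. Weighed peptide includes water and counterions, heparin fragments are hygroscopic, and dilute cationic peptides stick to tubes during storage. If you work well above Kd, a small concentration error produces a large error in the fit. The third possibility is that the material differs, through peptide degradation or a heparin lot with different sulfation.

Start by overlaying your existing spectra at matching titration points. Extra peaks spaced by 22 Da indicate sodium, additions of 114 indicate TFA, and a peptide gain of 16 suggests oxidation. More heparin signal 80 Da lower means fewer sulfates, although these can also be lost in the source. Refit both datasets with the same treatment of charge states and adducts.

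Then make one fresh batch of ammonium acetate, say 100 mM at pH 6.8, and run all four combinations of your peptide and heparin stocks with your labmate's, near half saturation. If the discrepancy follows one stock, desalt and requantify it, or replace it. If it disappears, the old diluent was probably responsible. Use two or three emitters per mixture, because tip variation can change the ratio even at identical settings.

For the final titration, use low-binding tubes and fresh dilutions, quantify the peptide by absorbance at 280 nm if it has tryptophan or tyrosine (otherwise by amino acid analysis), and keep the fixed partner near or below Kd if signal allows. If the value still wanders, check it by ITC or fluorescence anisotropy at the same ionic strength.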